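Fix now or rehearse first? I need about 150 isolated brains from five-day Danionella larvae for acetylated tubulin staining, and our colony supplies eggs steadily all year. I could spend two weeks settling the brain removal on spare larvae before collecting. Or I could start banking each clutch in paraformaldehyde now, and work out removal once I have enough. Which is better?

Best answer: You might fear missing the spawning season, but your colony lays all year.

Banking makes an irreversible choice before you know what the next step requires. Preservatives that link proteins together probably hamper later enzymatic separation. Your stockpile could thus leave forceps as the only option, meaning twelve hours or more at five minutes a brain.

Rehearse first, and include trichloroacetic acid. Zebrafish larvae fixed in it come apart after brief collagenase treatment, releasing whole brains without dissection. These stain well for tubulin, although certain antigens and bright-field detail are poorly kept. Whether Danionella does the same needs checking.

Fix spares for several hours in 2% trichloroacetic acid in PBS with 1% Triton X-100. Wash, and rock in 1 mg/mL collagenase in PBS until they start to disintegrate, for 20 minutes at most. Wash and swirl gently. Begin collecting this way once you're getting intact brains with uninterrupted tracts.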